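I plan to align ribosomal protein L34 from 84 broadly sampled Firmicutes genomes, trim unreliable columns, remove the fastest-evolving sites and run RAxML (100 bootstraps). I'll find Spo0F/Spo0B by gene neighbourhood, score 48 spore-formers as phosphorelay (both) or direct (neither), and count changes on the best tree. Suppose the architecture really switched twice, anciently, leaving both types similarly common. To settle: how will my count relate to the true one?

My count responds to how often the two pathway types are interleaved on the inferred tree, so misplaced branches can give the same signal as real switches. That makes me ask how much information L34 carries. It is only about 44 amino acids long, and many positions are strongly conserved. After trimming and removing the fastest sites, I might have roughly 30 columns, only some informative, to resolve 81 internal branches. Most deep relationships will be essentially arbitrary.

Would those errors matter? With two ancient switches, the true tree has a few large blocks of each type. Breaking up those blocks usually adds changes and very rarely removes one. Because both types are common, a misplaced lineage has a good chance of landing among the other type. Close relatives will often stay together, limiting the damage, but even a single true switch could look like many. Bootstrapping will expose the weak support without repairing the best tree.

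I could also add false changes by missing a divergent Spo0B whose neighbourhood has been rearranged. That deserves a profile search, but is probably secondary, since the tree would inflate the count even with perfect scoring.

I therefore expect a substantial overcount, roughly several to a dozen or more changes instead of two, which would falsely suggest repeated switching. I should build the tree from a concatenation of dozens of ribosomal or other conserved single-copy proteins, then count changes across its bootstrap trees as well as the best one.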